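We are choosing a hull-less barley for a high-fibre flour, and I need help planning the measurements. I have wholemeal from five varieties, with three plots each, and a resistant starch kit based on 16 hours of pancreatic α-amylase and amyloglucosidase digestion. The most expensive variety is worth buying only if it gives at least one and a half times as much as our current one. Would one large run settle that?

Buy a second α-amylase lot before deciding. In wheat wholemeal, swapping lots of equal labelled activity can double the result, although kit controls and purified starch scarcely respond. The size of the shift depends on the flour, so a single run can give a precise ratio that another lot won't reproduce. Whether barley does this is untested, but you can find out.

Mill all fifteen samples identically and assay them together with each lot, keeping the remaining reagents the same. Record lot numbers, work on dry weight, and include kit controls and stored normal and high-amylose reference wholemeals. Repeat over several runs.

For each flour, calculate ln(lot B/lot A) per run, then exponentiate the mean and its confidence limits. Unequal factors across flours rule out a shared correction.

Most importantly, calculate the expensive variety's ratio to your current one under each lot. If both clear 1.5, allowing for uncertainty, the purchase has support. If only one does, report both and treat the threshold as unconfirmed, because you cannot tell which lot is accurate.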